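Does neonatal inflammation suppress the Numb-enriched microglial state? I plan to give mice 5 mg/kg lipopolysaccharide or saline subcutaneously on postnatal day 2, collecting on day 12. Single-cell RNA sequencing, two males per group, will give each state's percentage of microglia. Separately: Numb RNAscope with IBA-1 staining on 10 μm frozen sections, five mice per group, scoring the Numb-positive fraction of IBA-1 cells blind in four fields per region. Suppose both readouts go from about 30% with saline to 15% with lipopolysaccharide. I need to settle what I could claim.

Because both readouts are fractions, expansion of other microglia could dilute an unchanged Numb-positive population. Starting with 30 positive and 70 negative cells, reaching 15% this way requires 170 negative cells, doubling the total. Lipopolysaccharide can increase microglial numbers, but a doubling confined to negative cells and persisting ten days later is unlikely. An illustrative 30% expansion would lower the share only to 23%, and uniform gain or loss would leave it unchanged. IBA-1 counts per area in the planned sections will show any change large enough to matter.

Dissociation could also distort the sequencing proportions by losing cells or altering transcription. However, the sections involve no dissociation, so the same halving in five mice per group makes this a poor explanation. IBA-1 also labels macrophages, but these would have to rival microglia in number and be misclassified in the sequencing too.

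The supported claim is that lipopolysaccharide on day 2 roughly halves the proportion of microglia in the Numb-enriched state on day 12, in the regions sampled, with histology providing the main evidence and sequencing in males corroborating it. That is suppression at the population level. Whether cells leave the state, fail to enter it or are selectively lost remains open.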